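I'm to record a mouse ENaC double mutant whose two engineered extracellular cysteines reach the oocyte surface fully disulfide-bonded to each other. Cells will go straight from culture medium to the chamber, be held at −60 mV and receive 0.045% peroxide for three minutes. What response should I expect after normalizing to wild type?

I'll be reading a broadly reactive treatment as though it did one thing, which misleads whenever a related target also feeds the measurement. In sea urchin embryos, excess Smad6 suppresses Nodal signalling as well as the intended BMP pathway, probably through related machinery, and so exaggerates the phenotype.

The equivalent here would be a free engineered thiol. Peroxide can inhibit ENaC through one of those, in a way DTT can't reverse, inflating the apparent effect of a crosslink. But both my cysteines are already bonded, and nothing in the protocol reduces them. There's no engineered thiol available either for that reaction or for new linking.

I expect about the same fractional loss as in wild type, giving a normalized response near one. I'll run it as written, dividing the mutant's after-to-before current ratio by wild type's.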